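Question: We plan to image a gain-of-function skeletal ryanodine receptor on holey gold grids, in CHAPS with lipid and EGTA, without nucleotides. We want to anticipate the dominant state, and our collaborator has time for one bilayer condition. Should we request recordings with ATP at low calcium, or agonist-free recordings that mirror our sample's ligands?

Best answer: Matching ligands leaves a major ingredient unmatched, and bulk ingredients can steer a protein through interactions too weak to matter at trace levels. In mass spectrometry, for instance, ordinary ammonium acetate buffer slows enzymatic iron-sulfur cluster assembly, possibly by competing for iron.

Your unmatched ingredient is CHAPS, which probably promotes opening. Agonist-free recordings could therefore have you planning around the wrong state.

A sensitized mutant can be shut at rest in bilayers yet mostly open in CHAPS with lipid, even while wild type stays closed. Request 2 mM ATP at 40 nM free calcium for both channels. If the mutant responds much more strongly, allow for an open majority, and interpret its classes against wild type purified, frozen and processed identically.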